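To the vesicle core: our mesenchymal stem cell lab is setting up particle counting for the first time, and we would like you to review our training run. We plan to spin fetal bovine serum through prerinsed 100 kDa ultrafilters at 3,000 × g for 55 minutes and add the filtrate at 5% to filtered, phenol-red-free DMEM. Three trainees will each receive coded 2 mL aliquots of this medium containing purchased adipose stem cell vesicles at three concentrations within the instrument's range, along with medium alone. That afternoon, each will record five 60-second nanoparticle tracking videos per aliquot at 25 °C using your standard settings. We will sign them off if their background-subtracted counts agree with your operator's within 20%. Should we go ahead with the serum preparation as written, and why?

Serum ultrafiltration normally serves to prepare vesicle-depleted medium for growing cells. Here the filtrate only has to provide a low, consistent background for an afternoon of counting, so the question is whether anything prevents that.

A 100 kDa membrane has pores far smaller than the particles that tracking analysis detects. Bovine vesicles and most lipoproteins should stay above it, making the filtrate the correct fraction to keep. Prerinsing deals with membrane preservative and loose material. The filter also retains much of the serum protein and could reduce growth support, but no cells are being cultured. Fouling may limit the yield in 55 minutes, but each aliquot needs only 2 mL × 0.05 = 0.1 mL of filtrate.

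Residual aggregates could be counted as vesicles, since light scattering does not establish identity. However, the filtrate is diluted to 5% in filtered DMEM, and the medium-only aliquot measures that same background for subtraction. The blank is well matched because there are no cells to consume or alter particles in the samples. The added vesicles are also within the instrument's range.

Some vesicles might stick to tubes in the protein-poor medium, and standard settings might miss the smallest. Either would matter if trainees had to recover the supplier's stated concentration. They are instead being compared with an operator measuring the same material, so shared biases largely cancel, and same-afternoon recording leaves little time for deterioration.

Yes, the serum preparation should go ahead as written. It is very likely to give a low, subtractable background, leaving agreement within 20% to depend mainly on sample handling, instrument operation and ordinary counting variation.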